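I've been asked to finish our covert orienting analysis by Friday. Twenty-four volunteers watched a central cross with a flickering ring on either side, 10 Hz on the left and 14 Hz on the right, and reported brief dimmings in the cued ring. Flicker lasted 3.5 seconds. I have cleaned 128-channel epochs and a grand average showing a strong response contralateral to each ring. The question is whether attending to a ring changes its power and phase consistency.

A quick analysis of those strong channels could report that attention does nothing when it actually acts over the other hemisphere. The modulation can be ipsilateral even though the response is mainly contralateral. Collapsing over cues before picking channels wouldn't protect me, because I'd still be assuming that the biggest response changes most. That displacement isn't well established, and ordinary contralateral gain is possible, so every electrode goes into the contrast.

First I'll cut the opening half second, detrend the last three seconds and Fourier transform them. That gives exactly 30 and 42 cycles. With F as the trials' complex coefficients, evoked power is |mean(F)|² and inter-trial coherence is |mean(F/|F|)|. Subtracting unattended from attended leaves four maps per volunteer, one for each ring and measure.

Next I need a neighbour list, with roughly seven per channel and no gap at the midline. I'll calculate paired t-values, retain those at p < .05, and total each connected patch of one sign. For the permutation distribution, I'll randomly reverse the signs of volunteers' complete maps 5,000 times and store the greatest absolute total each time. A cluster's p-value is the fraction of those maxima at least as large as its absolute total. Four tests means I'll require p < .0125.

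To compare power with coherence, I'll average within clusters, take the square root of power, and use (attended − unattended)/(attended + unattended). Each volunteer's channels will come from the other 23 so that selection doesn't inflate the ratio.

Finally, I'll draw both conditions beside their difference. A displaced difference would suggest a changed topography, without proving broadening or fixing exact borders. I'll also inspect the bins around 10 Hz. Spontaneous alpha is stronger on the attended side, so I want a narrow peak at the tag before calling the effect stimulus-driven.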